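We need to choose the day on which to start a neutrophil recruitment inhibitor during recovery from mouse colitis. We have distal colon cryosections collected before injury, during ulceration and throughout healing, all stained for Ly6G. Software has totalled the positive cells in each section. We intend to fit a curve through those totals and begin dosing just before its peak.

Each total is T(t) = N(t) + E(t), where N counts neutrophils and E counts distal colonocytes, which express Ly6G even in health. Subtracting baseline leaves the change in N plus the change in E. Because ulceration removes epithelium and healing restores it, the peak could reflect regrowth.

You must therefore measure N directly. Stain for neutrophil elastase, EpCAM and DAPI, exclude epithelial cells, and count the remaining elastase-positive cells per millimetre of muscularis mucosae. This procedure is unbenchmarked, so check that uninjured tissue scores near zero, then schedule dosing from the new curve.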